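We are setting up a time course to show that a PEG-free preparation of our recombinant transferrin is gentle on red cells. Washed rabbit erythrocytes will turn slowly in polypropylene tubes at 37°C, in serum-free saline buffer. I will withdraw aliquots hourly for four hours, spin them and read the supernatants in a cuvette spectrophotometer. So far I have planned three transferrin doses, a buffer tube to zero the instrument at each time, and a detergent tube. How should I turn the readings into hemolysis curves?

The most important change is to add tubes containing an inert protein and use those as your biological zero. Washed cells can break down in protein-free buffer, whereas added protein can shield them, probably by coating surfaces and membranes. Your buffer tube may therefore accumulate background that the transferrin tubes never develop. Zeroing on it every hour could flatten a real upward curve.

1. Make up bovine serum albumin (BSA) in the transferrin's buffer at each of the three molar concentrations. The two proteins are close enough in size for molar matching to be a sensible start.
2. Fill replicate transferrin, BSA, buffer and detergent tubes from one cell suspension. Keep the plastic, fill volume and rotation identical.
3. Blank the spectrophotometer on buffer without cells, so that every control retains its own reading.
4. Sample all tubes immediately and then hourly. Spin and read at 540 nm, diluting into the linear range where needed and correcting for that dilution.
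5. For every dose and time t, plot 100 × [A_transferrin(t) − A_BSA(t)] / [A_detergent(t) − A_BSA(t)].
6. Show the raw buffer and BSA curves alongside. If buffer climbs above BSA, it is unsuitable as a zero, and a transferrin curve that tracks it does not demonstrate safety. If the controls overlap, the choice hardly matters.
7. If the BSA tubes themselves drift far above their starting values, adjust the albumin concentration, obtain fresher blood or end the run sooner. Should you put carrier BSA in every tube, also run transferrin without it, since albumin binds and inhibits some lytic agents.
8. Before calling a modest rise hemolytic activity, look for dose dependence and compare with another inert protein. Transferrin could just be the poorer stabilizer.

This advice rests on practical observation and albumin's known behavior. There is no established size for the effect in rotating tubes, so let your two control curves tell you.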